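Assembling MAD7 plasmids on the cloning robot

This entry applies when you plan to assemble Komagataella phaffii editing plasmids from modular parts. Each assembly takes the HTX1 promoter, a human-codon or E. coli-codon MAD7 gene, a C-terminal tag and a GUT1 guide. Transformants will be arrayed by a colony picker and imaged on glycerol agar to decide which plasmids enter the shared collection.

1. Fill the tag position with one Set7 nuclear localization signal. Both genes disrupt GUT1 far more often with it than with the customary SV40 signal, which may hamper MAD7.
2. Prefer human codons. With Set7, expect over half of clones to be disrupted, versus a few percent with SV40.
3. Pin about 40 clones onto buffered minimal 1% glycerol agar. Poor growth after 48 hours at 28 °C indicates disruption.
4. Retest after recoding, because host-optimized genes can fail with Set7.
5. Deposit the best-editing Set7 plasmid as the default.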